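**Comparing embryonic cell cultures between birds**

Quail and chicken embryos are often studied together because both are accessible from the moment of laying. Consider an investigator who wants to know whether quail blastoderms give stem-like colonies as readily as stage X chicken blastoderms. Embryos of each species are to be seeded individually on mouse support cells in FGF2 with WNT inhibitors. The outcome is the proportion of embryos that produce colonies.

The support cells must be chosen before the comparison can mean much. Under these conditions, conventional primary mouse embryonic fibroblasts sustain colonies from only about a tenth of chicken embryos, whereas STO fibroblasts sustain roughly three quarters or more. A poor feeder can thus masquerade as poor embryonic potential. Begin both species on inactivated STO, combining IWR-1 and XAV-939 with 4 ng/mL FGF2, and anticipate only brief maintenance. The advantage is not established for quail, so assign spare quail embryos to each feeder before interpreting any species difference.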